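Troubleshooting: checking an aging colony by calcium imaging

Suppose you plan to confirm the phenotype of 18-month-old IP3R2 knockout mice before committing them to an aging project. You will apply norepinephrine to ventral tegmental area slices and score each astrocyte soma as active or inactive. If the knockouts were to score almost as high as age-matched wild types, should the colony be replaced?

Calling this a failed knockout could cost you a sound colony. In young adults, most knockout somata in this region can respond, with a steady elevation roughly a third as tall as wild-type oscillations. Check whether your older mice behave similarly.

First make sure that your wild types respond reliably, because this varies from lab to lab. Next, calculate ΔF/F0 against fluorescence before the drug, and compare the active cells' maximum amplitude, first-minute area and waveform between genotypes. Settle identity by genotyping, and do not replace the colony on an activity score.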